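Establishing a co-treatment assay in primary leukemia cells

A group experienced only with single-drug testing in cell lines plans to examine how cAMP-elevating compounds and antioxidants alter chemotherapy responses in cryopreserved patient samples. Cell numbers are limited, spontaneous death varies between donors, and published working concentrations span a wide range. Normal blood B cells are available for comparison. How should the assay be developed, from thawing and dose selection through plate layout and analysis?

Develop a 48-hour flow cytometry assay in a cell line, pilot it on two or three plentiful patient samples, then fix the protocol. Thaw quickly, dilute dropwise into warm medium with DNase, and rest for one to two hours. Aim for at least 70% viability. If untreated survival is poor, shorten to 24 hours or use stromal co-culture.

Titrate single agents first, for example forskolin at 1 to 50 µM, neutralized NAC at 0.5 to 10 mM, and chemotherapy across four logs. Then combine four or five chemotherapy doses with vehicle, cAMP compound, antioxidant and both. Include all four without chemotherapy, since the modifiers may be toxic together. In B-cell precursor leukemia, NAC plus 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP causes apoptosis that can be mistaken for loss of ROS-dependent protection. With those analogs, start with 100 µM ascorbate instead and confirm that it lowers ROS. Check each pair in the leukemia cells, since normal B cells may be spared.

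Seed about 50,000 cells in 100 µL in duplicate, requiring roughly 2.5 million per donor. Keep each donor on one 96-well plate, randomize positions, match DMSO and fill the edges with PBS. Test normal B cells alongside, remembering that mature resting cells are an imperfect comparator.

Read annexin V, a viability dye and leukemia markers with counting beads. Avoid MTT and resazurin, which antioxidants can reduce directly. Normalize live counts to each donor's vehicle, report spontaneous death separately, and fit a mixed model with donor as a random effect. Bliss scoring suits this small design, while full dose matrices are best saved for abundant samples.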